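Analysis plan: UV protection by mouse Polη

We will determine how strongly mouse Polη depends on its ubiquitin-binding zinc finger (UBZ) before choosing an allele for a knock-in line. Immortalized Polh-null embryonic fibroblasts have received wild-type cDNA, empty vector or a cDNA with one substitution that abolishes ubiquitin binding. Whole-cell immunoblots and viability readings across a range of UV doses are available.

Rationale. The substitution alone will not decide the question. In human Polη, UBZ point mutants can be depleted from chromatin and rescue far worse than a nuclear-targeted truncation lacking the domain. That evidence rests on ectopic expression in transformed fibroblasts and short-term assays with caffeine, and the cause is unproven, so we will check it in mouse cells.

1. We will align the two proteins and build the mouse equivalent of human residues 1–511, adding a C-terminal nuclear localization signal. We will use it only if it folds and retains polymerase activity.

2. Because this cut removes the PCNA-binding box PIP2, its reference will be full-length protein mutated only in PIP2, which should rescue nearly normally.

3. We will locate counterparts of human PIP1, PIP3 and PIP2, near residues 443, 483 and 707. By changing conserved hydrophobic residues to alanine, we will make a full-length triple mutant and a truncation mutated in PIP1 and PIP3. Poorer rescue by the latter will support a UBZ contribution that PCNA binding can mask.

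4. For every construct, irradiated and untreated cells will be extracted with mild detergent and the pellets digested with micrococcal nuclease. We will immunoblot whole-cell, soluble, chromatin and insoluble fractions. Foci will not be used, since human PIP2 mutants reach chromatin without forming them.

5. In stable pools with comparable expression, we will determine D37, the dose leaving 37% survival. From these doses, rescue lost is (wild type − construct)/(wild type − vector).

Interpretation. Our primary estimate will be the truncation's loss minus the PIP2 mutant's. If the point mutant shows less chromatin association and poorer rescue than the truncation, we will report its excess defect separately, since neither has a working UBZ. Agreement between the designs, with normal chromatin association, will strengthen attribution to ubiquitin binding. The estimate will remain approximate because the cut removes other partner-binding sites and may bypass regulation.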